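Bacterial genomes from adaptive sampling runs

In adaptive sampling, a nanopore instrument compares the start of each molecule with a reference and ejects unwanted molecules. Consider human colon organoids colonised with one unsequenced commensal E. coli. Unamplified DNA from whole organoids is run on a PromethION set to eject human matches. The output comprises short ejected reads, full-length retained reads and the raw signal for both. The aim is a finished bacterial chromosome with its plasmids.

Select the retained reads for Dam methylation before assembling them. Retention shows only that the instrument did not recognise a molecule as human. Host repeats and poor reads can also escape ejection, inflating apparent depth, tangling contigs and forming false plasmids. Dam, which E. coli has and mammals lack, leaves 6-methyladenine (6mA) that can be called without a bacterial reference. Dcm cytosine methylation is a poorer marker because basecalling errors disturb its calls.

1. Basecall the signal with a 6mA model matched to the flow cell. Work in BAM format, since FASTQ conversion usually discards the MM and ML tags.
2. Align to the most complete human genome available, including mitochondria. Reserve matching reads as negative controls.
3. Find the Dam sites in each read's own sequence, expecting about one per 256 bases.
4. Count sites with a methylation probability above 0.8 as M and those below 0.2 as U. The read's score is M / (M + U).
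5. Plot host and non-host scores. Begin by requiring three called sites and a score of at least 0.5, then move the cutoff into the valley below the methylated peak, where almost no host reads pass.
6. Divide selected bases by the expected genome size to estimate depth. Subsample now if necessary, and assemble.

Confirm that the graph is simple, that the dam gene is present, and that each plasmid is methylated and matches no human repeat. Short or site-poor plasmids can be filtered out, so search the discarded reads and run PCR before reporting one absent.

This procedure cannot handle amplified DNA or Dam-negative strains, nor distinguish two Dam-positive species. Its thresholds are unvalidated, and its support is limited to one strain, older pores and an incomplete host reference. Newer chemistry, quality filtering and a complete reference may reduce the gain. Measure it by also assembling all non-host reads and a random subset matched in size to the selection.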